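An alteration aimed at one function often takes out others that rest on the same parts.

Plant biologists trim the predicted secretion signal from a fungal protein before testing whether an immune receptor recognises it. A long trim can abolish a real response, possibly by removing residues needed for stability or recognition.

Microbiologists delete Legionella's adaptor IcmS to learn which proteins need it for export. In stationary phase, the mutant also degrades a core secretion component, so even proteins that need no adaptor appear dependent. The deletion removes more than its label says, and the trim may do so too.

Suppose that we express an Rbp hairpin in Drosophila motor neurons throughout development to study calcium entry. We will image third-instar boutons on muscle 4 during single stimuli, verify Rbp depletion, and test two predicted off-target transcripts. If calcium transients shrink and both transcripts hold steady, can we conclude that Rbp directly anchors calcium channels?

The hairpin, like the trim or deletion, may cost us something extra. As in Legionella, that would inflate the target's role: reduced channel production could pass for failed anchoring.

In these cells, Rbp RNAi lowers the channel transcript cac, along with Rim, and depletes Unc-13A nearly as much as targeting it directly. Why is unproven. Clean off-target results therefore cannot establish a single-gene effect.

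1. Measure cac, unc-13 and Rim alongside Rbp in sorted neurons.
2. Match controls for driver, transgenes and insertion site.
3. Call a partner preserved only if its confidence interval excludes a meaningful drop.
4. Check decreases by staining at Brp-marked active zones.
5. If partners fall, report a combined perturbation, and restore or spare them before assigning a direct role.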